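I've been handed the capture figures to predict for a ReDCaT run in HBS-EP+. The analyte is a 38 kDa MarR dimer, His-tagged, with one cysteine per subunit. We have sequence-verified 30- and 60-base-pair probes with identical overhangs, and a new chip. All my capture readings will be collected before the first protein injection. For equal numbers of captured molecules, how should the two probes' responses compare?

Wrong oligo lengths would upset the comparison, but these are verified.

I do notice a mass readout combined with a protein able to link to itself, a pairing that can exaggerate signals. Without reductant, one cysteine per monomer can make a MarR repressor respond strongly on every probe, probably through disulfide-linked multimers that hide the operator. Ours may well oxidize in its tube. To affect a reading, though, it has to reach the surface, and my numbers come from a chip that has never met protein analyte.

I can take these readings in ordinary HBS-EP+. Response follows DNA mass, so the longer probe should give somewhat less than twice the signal, since both carry the same overhang. I'll subtract the baseline from each capture level and divide by the probe's full mass to compare molar loading.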